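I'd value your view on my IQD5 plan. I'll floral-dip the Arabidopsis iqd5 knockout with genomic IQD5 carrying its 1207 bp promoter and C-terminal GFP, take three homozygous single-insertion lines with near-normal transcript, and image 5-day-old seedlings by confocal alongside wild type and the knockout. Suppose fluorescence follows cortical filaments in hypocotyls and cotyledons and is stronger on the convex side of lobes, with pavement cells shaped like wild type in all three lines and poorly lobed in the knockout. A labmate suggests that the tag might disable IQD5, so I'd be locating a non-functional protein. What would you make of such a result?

A C-terminal GFP could mask a binding surface or disturb folding, and a disabled protein might still decorate filaments. The images alone would therefore leave the labmate's question open. However, the fusion is being tested in a knockout, where it is the only source of IQD5. If it were inactive, the pavement cells should remain poorly lobed. Wild-type shape in three independent lines is very hard to attribute to insertion effects, and near-normal transcript makes it unlikely that a large excess of badly impaired protein is supplying the activity.

Another possibility is that GFP is cleaved off, leaving untagged IQD5 to perform the rescue. Free GFP would give diffuse cytoplasmic and nuclear fluorescence, so the filament signal argues for tag that remains attached. To mislead, the intact fusion would have to bind filaments yet be inactive, while releasing enough active IQD5 to restore lobing fully. Nothing described suggests that combination, although an anti-GFP blot could check for substantial cleavage.

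The result would show that IQD5-GFP is functional in pavement cell morphogenesis, and its distribution can reasonably be taken as that of working IQD5: along cortical filaments and enriched on the convex side of lobes. The rescue answers the labmate's objection, most directly in the cotyledons, where function and location are seen in the same cells. The filaments are most likely cortical microtubules, an identification that a tubulin marker or oryzalin treatment would confirm.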